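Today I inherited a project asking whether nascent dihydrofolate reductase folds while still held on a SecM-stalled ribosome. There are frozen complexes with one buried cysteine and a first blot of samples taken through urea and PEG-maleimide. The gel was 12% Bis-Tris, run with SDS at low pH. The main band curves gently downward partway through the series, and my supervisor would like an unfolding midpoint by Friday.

It would be quick to plot band height against urea and call the bend a midpoint. But this band is protein joined to tRNA, and that species can migrate faster after intermediate urea treatment even though it is loaded in SDS. The curve alone tells me nothing certain about folding or breakdown.

My first gel will therefore omit the label. Once the urea incubations finish, I will give part of each RNase A, then run treated and untreated portions together. If digestion flattens the curve into one row of free chain, the movement depends on tRNA. Should it fail to, I need to consider partial digestion, proteolysis or a distorted gel. With only one protein system behind this effect, I want to see it in my own material.

Next I will follow the bands individually on the labelled blot and compute labelled/(labelled + unlabelled). That fraction is what I will fit for the midpoint, keeping below roughly 3 M urea because ribosomes come apart, and borrowing the m-value from the isolated protein.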